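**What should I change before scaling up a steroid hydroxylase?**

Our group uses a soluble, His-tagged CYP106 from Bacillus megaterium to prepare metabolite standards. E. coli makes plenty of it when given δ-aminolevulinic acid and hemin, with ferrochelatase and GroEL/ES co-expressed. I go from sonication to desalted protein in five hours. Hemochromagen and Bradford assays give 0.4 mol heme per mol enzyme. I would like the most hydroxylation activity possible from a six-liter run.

**Best answer:** Your ratio suggests that 60% of the enzyme has no cofactor, so tackle that first. Feeding the cells does not guarantee loading, and a quick purification carries the empty protein along with the rest.

In the CYP152 family, supplying hemin to the lysate can lift occupancy to about three quarters and holoenzyme recovery by about half. That may not carry over to a CYP106, so start with a small pellet.

1. Split the clarified lysate and purify one half as usual.
2. Measure total protein in the other half. Multiply mg/mL by mL by 0.02 to get milligrams of hemin, so that 5 mL at 18 mg/mL calls for 1.8 mg.
3. Add the hemin and incubate for 16 hours, preferably cold and shielded from light.
4. Centrifuge, run Ni-NTA and desalt.
5. Compare the halves for occupancy, total steroid conversion and turnover per heme.

Adopt the extra day only if total activity rises. Hemin stuck to the protein surface can improve the ratio without giving you any more catalyst.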